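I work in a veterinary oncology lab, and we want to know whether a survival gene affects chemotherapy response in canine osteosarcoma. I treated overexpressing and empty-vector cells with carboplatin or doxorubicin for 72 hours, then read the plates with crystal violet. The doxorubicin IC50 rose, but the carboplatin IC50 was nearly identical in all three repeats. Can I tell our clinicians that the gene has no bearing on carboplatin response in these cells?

For now, tell them that no difference was detected after 72 hours and that longer exposures were not tested. Cells damaged by carboplatin may stay attached for days before dying, and crystal violet would stain them along with the survivors. Substantial resistance can therefore be invisible on day three. Your repeats all share that timing, and the doxorubicin result cannot vouch for a different drug.

Set up parallel 72-hour and 120-hour exposures in three independent experiments. Seed lightly enough that untreated wells are still growing at the end, fix a spare plate at dosing, and add lower concentrations because the IC50 will probably fall. Normalize each line to its own untreated wells, then calculate IC50(overexpressing)/IC50(vector) for each duration.

If a gap opens late, use the spare plate to check whether unequal growth explains it, and confirm it by colony formation after washout. If none opens, report no detectable effect at either duration. The evidence for this masking is thin and comes from human cells, so these plates will tell you whether it applies to yours.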